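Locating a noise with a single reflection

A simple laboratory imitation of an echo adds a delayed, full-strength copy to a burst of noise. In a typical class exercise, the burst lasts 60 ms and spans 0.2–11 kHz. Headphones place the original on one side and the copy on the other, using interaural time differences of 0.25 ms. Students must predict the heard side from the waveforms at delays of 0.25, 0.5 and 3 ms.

Begin by asking whether level differences agree across frequency. At delay D and interaural difference T, the ear on the original's side has gain 2|cos(πf(D+T))|, while the opposite ear has gain 2|cos(πf(D−T))|. At 0.25 ms, the copies coincide in the opposite ear and reinforce at every frequency, drawing the image toward the echo.

At both longer delays, the advantage passes back and forth between the ears, and the original wins. The familiar shortcut of consulting 500–750 Hz fails at 0.5 ms, where that region favors the echo by roughly 8 dB or more.

Neutral long-term phase does not make the overlap perceptually neutral. Within a cochlear band, noise swells and fades, and interaural timing tends to indicate the original during swells and the echo during fades. A listener who emphasizes swells gains evidence for the original throughout the burst. This explanation is unproven, although it fits the lead's persistence without an onset advantage.

Pilot other interaural differences, allow two-image reports beyond about 4 ms, and do not extend the rule to clicks or narrowband sounds.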